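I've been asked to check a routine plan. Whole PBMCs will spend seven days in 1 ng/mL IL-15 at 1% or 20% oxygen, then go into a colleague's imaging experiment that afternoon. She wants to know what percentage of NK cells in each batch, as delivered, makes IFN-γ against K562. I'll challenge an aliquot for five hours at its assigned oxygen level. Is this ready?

One reading after a long culture makes me pause, because early differences can fade or invert before it is taken. In these cultures, hypoxia suppresses IFN-γ and degranulation on day 3. By day 7, degranulation is equal and IFN-γ has flipped, probably because the normoxic cells divide and lose output, while hypoxic killing remains poor.

But that misleads only when the final reading is made to stand for earlier days or for killing. My colleague is asking about IFN-γ in the cells she receives. The reversal may well happen, and if so it is a real property of those batches.

The plan is ready. I'll challenge on day 7, subtract the unstimulated percentage, and give her one figure for each batch.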